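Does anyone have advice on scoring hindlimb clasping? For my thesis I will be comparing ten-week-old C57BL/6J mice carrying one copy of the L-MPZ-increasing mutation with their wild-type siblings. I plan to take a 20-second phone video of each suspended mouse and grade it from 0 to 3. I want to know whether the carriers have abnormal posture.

The single copy matters here. Heterozygotes tend to start out spread and close over several minutes, so your clips would probably look normal. Get approval to film for six minutes, stopping for distress. Compare the groups' between-leg angles at 1–2 minutes and at 4–5, your main readout. Its superiority to quick grading isn't directly established, so score the opening 30 seconds too. Back up late narrowing with nerve conduction and rotarod. Impaired motor function is the likely explanation, although passive hanging remains possible even with deficits on both. Record all six minutes before calling carriers normal.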